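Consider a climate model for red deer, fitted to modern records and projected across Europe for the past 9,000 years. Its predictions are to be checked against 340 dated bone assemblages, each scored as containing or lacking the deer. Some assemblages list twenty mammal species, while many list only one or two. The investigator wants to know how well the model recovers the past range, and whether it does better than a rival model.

Discarding short species lists seems a sure way to improve the test, but specificity, AUC and the true skill statistic (TSS, sensitivity plus specificity minus one) can fall while sensitivity and precision rise. This happens when rich assemblages, including those without deer, lie mostly in predicted-suitable country, so that filtering removes easy true negatives. Evidence for this pattern is limited, so compare the share of rich and poor absences predicted suitable. Then hold thresholds fixed, score all sites, and raise minimum richness stepwise to between five and ten, stopping if either class becomes scarce. Use the series to test the models' ranking, without expecting better discrimination.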